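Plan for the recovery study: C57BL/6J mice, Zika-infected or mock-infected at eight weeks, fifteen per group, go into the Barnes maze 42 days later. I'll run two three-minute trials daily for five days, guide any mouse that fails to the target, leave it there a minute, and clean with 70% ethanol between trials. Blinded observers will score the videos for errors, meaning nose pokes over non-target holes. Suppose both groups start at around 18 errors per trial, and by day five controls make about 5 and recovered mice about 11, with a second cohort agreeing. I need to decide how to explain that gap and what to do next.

I would explain the gap as a persistent impairment of spatial learning after Zika infection, and move on to characterising it and looking for its basis in the hippocampus. Recovered mice do learn, but they improve by about 7 errors while controls improve by about 13.

The groups start level, so the difference emerges with training. Fifteen mice per group, blinded scoring and agreement in a second cohort make chance or observer bias unlikely, although the formal test should be the group-by-day interaction, with the mouse as the unit. Ethanol cleaning limits scent trails, and guiding unsuccessful mice to the target ensures that every animal experiences it.

Could lingering illness produce the same pattern? Weak or lethargic mice would be slower, which would matter if I were scoring latency. They would also tend to visit fewer holes from the first day. These mice are six weeks past infection, explore as many holes as controls at the start, and make more pokes at the end, so sluggishness is a poor explanation.

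Next I will classify the existing videos as random, serial or direct searches, to see whether recovered mice are slower to adopt a spatial strategy. In the next cohort, I will add a probe trial with the escape box removed to measure memory for the location, and a cued-target session to confirm that they can see and approach a marked goal.

I will then collect brains from both groups and measure hippocampal synaptic markers, neuron numbers, microglial activation, T cell infiltration and residual viral RNA, relating each to individual performance. Persistent inflammation with synapse loss is a reasonable working hypothesis, but the maze cannot identify a mechanism. Whichever change best tracks the deficit becomes the target for an intervention, to test whether preventing it preserves learning.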